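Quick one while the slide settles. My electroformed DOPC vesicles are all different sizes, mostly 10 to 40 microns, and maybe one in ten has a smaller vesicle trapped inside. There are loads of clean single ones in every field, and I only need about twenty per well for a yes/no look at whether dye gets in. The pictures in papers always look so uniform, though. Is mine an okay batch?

Yes, that's a good batch, so go ahead. A spread of 10 to 40 microns is normal for electroformation, as is one in ten with a vesicle inside. Pictures in papers are usually selected fields, and truly uniform populations tend to come from microfluidics.

Choose your twenty by a rule you set beforehand, such as round, separate vesicles with a thin, even rim and nothing inside. Skip any with an unusually bright membrane, since they may have several bilayers and resist leakage. Score every qualifying vesicle in each field so that you aren't picking by outcome, and keep the size range roughly similar between wells, because small ones tend to fill faster.

Focus at the equator and take a picture with the dye present before adding your test compound, to confirm that the interiors start dark. Add gently, in a solution matched in osmolarity, and keep the imaging settings fixed. Read a vehicle-only well at the same time point, since a few vesicles leak on their own. If you have a known pore former such as melittin handy, a few micromolar in a spare well will make a negative result more convincing.

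Note the count as filled out of total for each well, and save the images in case you want numbers later.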